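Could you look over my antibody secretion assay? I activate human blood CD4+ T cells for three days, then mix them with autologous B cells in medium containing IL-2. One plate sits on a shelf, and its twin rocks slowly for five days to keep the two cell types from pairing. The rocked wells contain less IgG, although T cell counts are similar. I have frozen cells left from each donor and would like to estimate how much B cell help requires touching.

First find out whether your helpers are equally activated in both plates. Rocking can lower surface CD25 and ICAM-1 on preactivated CD4+ cells despite added IL-2 and normal growth. Less activated cells may give less help, so your IgG gap could exaggerate the need for pairing.

Activate each donor's cells as one batch and divide them between identical plates at equal volume and density. Stain both markers at the split, at 48 hours and on day five. Gate on all live single CD4+ cells and record intensity, since dimmer cells may still count as positive.

For each donor and marker, calculate log2(rocked intensity / static intensity). I would expect negative values, but evidence is thin, labs' results are mixed, and B cells could change the picture, so check in your coculture. Also confirm that rocking reduces clusters and preserves viability.

If the markers drop, attribute the IgG difference jointly to motion, contact and activation state. Then restrict pairing another way, such as by blocking LFA-1 in stationary wells.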